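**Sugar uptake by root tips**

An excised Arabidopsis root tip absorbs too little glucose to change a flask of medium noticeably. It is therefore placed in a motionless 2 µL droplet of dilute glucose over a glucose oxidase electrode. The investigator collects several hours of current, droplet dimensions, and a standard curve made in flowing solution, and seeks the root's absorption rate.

Reading concentrations from the standard curve presumes that hydrogen peroxide, the enzyme product that generates the current, leaves promptly. A droplet may retain it for hours, making absorption seem too slow.

Instruments differ, so begin with controls at the working volume, concentration, and duration. Include a hydrogel-coated electrode lacking enzyme, and prepare rootless droplets. The curve remains usable when the former gives little current and the latter report the expected glucose after allowance for drying.

When peroxide is prominent, treat it as a second species. Subtract background, fit the volume as V = V0 − Et, and fit the whole record to:

I·V/V0 = a·exp(−kP·t) + c·exp(−kt).

A separate recording of motionless peroxide solution supplies the clearance constant kP, identifying k as glucose depletion. The sensor's contribution to k is approximately S/(F·V0) for a thin coating, where S is calibration slope and F is Faraday's constant. Subtracting it leaves kS, and absorption equals kS·C0·V0·exp(−kt), for starting concentration C0.

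The model presumes first-order uptake and neglects peroxide destruction by roots. Verify absolute rates by analyzing recovered droplets.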